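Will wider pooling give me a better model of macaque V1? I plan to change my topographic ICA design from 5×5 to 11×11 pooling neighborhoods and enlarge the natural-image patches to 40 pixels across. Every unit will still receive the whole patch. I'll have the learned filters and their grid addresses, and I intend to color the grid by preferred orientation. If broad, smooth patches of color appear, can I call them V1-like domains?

**Best answer:** Only after you've looked at where those filters sit in the image. Standard topographic ICA makes domains on its grid that disappear when units are drawn at their receptive-field centers. This holds at your pooling and patch sizes, though it is established for just one image database.

Fit Gabors, discard fits with normalized mean absolute error above 12.5%, and draw an unsmoothed dot at each fitted center, colored cyclically over 180°. Compare the orientation similarity of neighboring dots with repeated shuffles of orientations among those same positions. Do likewise for synthetic domains with your unit density and V1-like size and scatter.

That control matters. The scrambling probably comes from distant grid regions covering the same image location, but scatter and sparse sampling might be enough. Whether real V1 keeps its domains in this plot is unsettled, so scrambling alone won't disqualify your model.

If the synthetic map doesn't clearly beat its shuffles, withhold judgment. If it does, go on to a V1 comparison only when your model clusters comparably.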